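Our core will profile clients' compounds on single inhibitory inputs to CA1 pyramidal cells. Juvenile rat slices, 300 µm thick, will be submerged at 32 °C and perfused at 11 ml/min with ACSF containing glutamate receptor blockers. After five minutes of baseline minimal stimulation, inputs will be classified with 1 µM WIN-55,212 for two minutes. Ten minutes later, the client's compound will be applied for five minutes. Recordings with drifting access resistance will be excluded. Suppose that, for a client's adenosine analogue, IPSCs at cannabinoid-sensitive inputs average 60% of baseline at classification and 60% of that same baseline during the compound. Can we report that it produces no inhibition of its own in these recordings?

We have 60% at classification and 60% during the compound, and it is tempting to subtract one from the other. That requires the WIN effect to stay constant across the gap, and the synapse to remain able to show further inhibition. We can put the ordinary problems aside first. Glutamate blockers remove polysynaptic excitation, access drift is excluded, and fast perfusion gives good oxygenation and ample bath exchange within five minutes.

Can we assume a constant WIN effect? It is lipophilic and notoriously slow to leave slices, which favours persistence. But we apply it for only two minutes, then wash with 110 ml of warm ACSF, and a superficial terminal might recover appreciably. Suppose our input returns to 90% and the adenosine analogue then inhibits it by a third. We land on exactly 60%, with a substantial drug effect hidden in two identical numbers. Presynaptic A1 receptors can suppress GABA release in immature hippocampus, so we cannot dismiss that on pharmacological grounds. Equally, WIN may not have reached its full effect at two minutes, which makes the classification value a poor reference in either direction.

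Now suppose WIN does persist and the trace stays flat. CB1 and A1 receptors both act through Gi/o on presynaptic calcium channels, so continuing CB1 activation could partly occlude the analogue. The remaining 60% leaves room for inhibition, but does not show that this shared pathway has capacity left. We therefore cannot settle the matter with either of our two averages.

We should not report an absence of inhibition, because there is a real risk that recovery from WIN conceals an active compound. We should instead measure each existing response against the last minutes before the compound, if those sweeps were collected. A drop would reveal inhibition, while a flat trace would support only no additional effect after WIN. For the service itself, we should apply the client's compound first and classify with WIN at the end, after washout.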